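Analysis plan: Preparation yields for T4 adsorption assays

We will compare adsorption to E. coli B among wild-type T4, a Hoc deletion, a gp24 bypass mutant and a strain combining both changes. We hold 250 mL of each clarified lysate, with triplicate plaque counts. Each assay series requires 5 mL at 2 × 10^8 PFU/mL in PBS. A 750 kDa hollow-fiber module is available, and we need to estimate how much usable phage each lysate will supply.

Applying wild-type recovery throughout could overstate the double mutant's supply, because heads lacking gp24 and Hoc can lose infectivity during pumped filtration. That strain will therefore be exchanged by gravity on Sepharose 4B, and its void-volume peak collected.

We will report each strain's recovery as (final titer × final volume)/(starting titer × starting volume). Cartridge processing will require repeated pilots at the intended settings, with wild-type and unpumped controls, that deliver enough infectious phage. Because existing evidence is sparse, we will assume no loss factor and will retiter before each assay.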